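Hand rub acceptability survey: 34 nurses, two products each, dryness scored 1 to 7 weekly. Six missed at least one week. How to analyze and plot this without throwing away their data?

Use a mixed model on all the available scores, which keeps those six nurses in without filling any gaps. Assuming each nurse used both rubs, I'd choose an ordinal mixed model, since the steps on a 1 to 7 scale aren't necessarily equal.

- Arrange one row per nurse, product and week, with a column for period (first or second product). Count weeks from the start of each product, and don't carry scores forward.
- In R's ordinal package, make dryness an ordered factor and fit clmm(dryness ~ product + factor(week) + period + (1 | nurse) + (1 | nurse:product)). The last term lets nurses differ in which rub suits them, and can go if its variance is near zero.
- Report the product odds ratio with its 95% confidence interval, plus something readable, such as the predicted chance of scoring 5 or more. Add a product by week interaction if you want to know whether dryness builds faster with one.

If everyone used the rubs in the same order, drop period and state that product can't be separated from changes in weather or workload. A linear mixed model is a good alternative if scores aren't piled at one end, and gives a difference in scale points. For a simple cross-check, average each nurse's available scores per product and run a paired Wilcoxon test.

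For the main figure, use stacked percentage bars of the seven scores by week, with one panel per product and the number responding above each bar. Beside it, plot each nurse's two averages joined by a line, coloring the six differently.

Do ask why those weeks were missed. Leave and shift patterns are harmless, but stopping because of sore hands could flatter the harsher rub. Report any such withdrawals by product, and rerun with their missing scores set to the driest rating to see whether the conclusion holds.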